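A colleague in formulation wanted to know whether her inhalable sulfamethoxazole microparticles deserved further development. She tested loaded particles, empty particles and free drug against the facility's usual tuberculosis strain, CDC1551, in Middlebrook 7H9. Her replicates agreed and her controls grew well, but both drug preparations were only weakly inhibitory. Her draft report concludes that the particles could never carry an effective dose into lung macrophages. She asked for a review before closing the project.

The conclusion is premature because of this pairing of strain and medium. CDC1551 carries a truncated MetH, the methionine synthase that uses vitamin B12, so it relies on MetE to recycle methylfolate. B12 represses MetE. With neither enzyme working, folate is thought to become stuck in its methylated form, and sulfonamide MICs can fall tenfold or much more. Host cells appear to provide B12, whereas 7H9 does not. I recommend the following work.

1. Confirm the stock's metH truncation. Add H37Rv as an intact reference, plus a complemented CDC1551 control if available.

2. Prepare 4.7 g/L 7H9 with 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol.

3. Most importantly, test every strain in this base alone, with 1 µM cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Shield the vitamin from light. Use free drug to confirm that the shift appears in this base, raising B12 until the MIC levels off.

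4. Dilute each preparation twofold across roughly 0.03–64 µg/mL of drug, keeping the empty-particle controls. Add about 10,000 washed cells per well and read with MTT after seven days at 37°C.

5. Check drug-free growth for every combination. B12 alone can starve CDC1551 of methionine, and a failed control voids that MIC.

6. Divide the MIC without B12 by the MIC with it. Only the defective strain should give a large ratio. Persistence with methionine argues against starvation as the whole explanation.

7. Count colonies from treated and untreated macrophages at 0 and 72 hours, using both genotypes and ordinary 10% fetal bovine serum as a B12 source.

The report should claim general antituberculosis activity only if H37Rv also responds. Evidence for this effect comes from few strains and cultured cells, so even success would not establish benefit in patients.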